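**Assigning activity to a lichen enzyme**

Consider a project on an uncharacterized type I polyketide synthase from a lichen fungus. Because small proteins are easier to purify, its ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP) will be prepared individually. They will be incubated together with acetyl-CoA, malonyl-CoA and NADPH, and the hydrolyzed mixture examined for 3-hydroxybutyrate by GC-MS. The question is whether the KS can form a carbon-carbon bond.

A first assay of this kind needs two parallel reactions, one with the native ACP and one with *Escherichia coli* ACP. The precedent is ApPKS, a duck synthase whose separated domains give product with the bacterial carrier but none detectable with their own, although it is loaded. How widely this extends is uncertain, but a lichen KS with the same behavior would be wrongly declared inactive.

Supply each carrier at 100 µM in its holo form, bearing the phosphopantetheine arm, with catalytic domains at 5 µM. Establish by radiolabeling or mass spectrometry that the ACP is loaded and the KS is primed with acetyl. If either step fails, the first remedies to try are adding active AT or preloading armless ACP using acyl-CoA and the transferase Sfp.

Product with bacterial ACP alone demonstrates one condensation, provided a KS active-site cysteine-to-alanine mutant gives none. Two blank reactions call for checking that KR reduces each acetoacetyl-ACP, then trying the intact enzyme, since the KS fragment is suspect. Whenever the lichen ACP gives product, adopt it for all further work.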